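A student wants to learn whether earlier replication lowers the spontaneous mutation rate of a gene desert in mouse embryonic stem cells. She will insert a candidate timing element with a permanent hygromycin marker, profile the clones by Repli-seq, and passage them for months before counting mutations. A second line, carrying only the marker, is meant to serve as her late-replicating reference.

1. The usual marker uses mouse PGK, so why might it spoil her comparison?

That promoter can itself advance late DNA. Her reference could replicate earlier too, shrinking the contrast and making timing seem irrelevant to mutation.

2. What should she build instead?

Both lines need sequence-verified human PGK, which rarely shifts timing provided its transcript is short, terminated and directed away from long genes.

3. What must she confirm before passaging?

The reference must match parental timing within replicate variation, because the promoter difference is established at only one locus.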